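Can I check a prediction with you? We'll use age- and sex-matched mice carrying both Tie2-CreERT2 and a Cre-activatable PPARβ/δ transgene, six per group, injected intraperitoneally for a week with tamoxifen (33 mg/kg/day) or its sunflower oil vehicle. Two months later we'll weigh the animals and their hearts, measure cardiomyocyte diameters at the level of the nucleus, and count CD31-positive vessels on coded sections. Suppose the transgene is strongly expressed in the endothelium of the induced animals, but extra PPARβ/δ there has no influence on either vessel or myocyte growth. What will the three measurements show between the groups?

The first thing I notice is that only one group gets tamoxifen, so the drug and Cre activation both come along with the transgene. Could either move your measurements by itself? Tamoxifen can reduce food intake and weight, and strong Cre activation in cardiomyocytes can injure the heart. To matter here, though, an effect would have to leave a structural change that is still measurable two months later.

For a 25 g mouse, you're giving roughly 0.8 mg a day for a week, which is a modest course. The drug and its active metabolites should largely clear within a week or two, leaving many weeks for any weight dip to recover. Your Cre is endothelial, so the familiar toxicity of myocyte drivers doesn't apply. Endothelial Cre activation can slow rapidly growing vessels, as in the newborn retina, but assuming these are adults, their cardiac endothelium is mostly quiescent. Both groups also share the oil, the injections and the transgene insertions. I don't see a lasting effect there that would stand out against normal variation among six mice.

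So, on your assumption that the extra PPARβ/δ does nothing to growth, I'd expect the groups to look alike. Heart weight relative to body weight, cardiomyocyte diameter and CD31-positive vessel density should all overlap, with only sampling differences between the means, however strongly the transgene is expressed.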